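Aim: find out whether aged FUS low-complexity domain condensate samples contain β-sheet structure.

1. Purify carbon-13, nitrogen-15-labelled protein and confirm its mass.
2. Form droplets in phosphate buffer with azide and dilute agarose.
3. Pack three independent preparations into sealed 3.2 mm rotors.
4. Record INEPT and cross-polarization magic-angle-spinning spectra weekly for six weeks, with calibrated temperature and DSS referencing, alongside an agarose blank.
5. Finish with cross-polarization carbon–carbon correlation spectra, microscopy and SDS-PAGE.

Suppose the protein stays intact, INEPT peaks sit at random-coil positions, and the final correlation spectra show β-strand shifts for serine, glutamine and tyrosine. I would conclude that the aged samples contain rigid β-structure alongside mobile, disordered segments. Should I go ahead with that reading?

Your two experiments see different portions of the protein in the rotor. INEPT selects segments that move rapidly, while cross-polarization selects those rigid enough to retain dipolar couplings. Material moving at intermediate rates can be faint in both. That would undermine an estimate of the β-sheet fraction, but you are claiming only that rigid and mobile material are both present.

Could the rigid signal come from something else? Agarose has carbon resonances near the serine β-carbon region, but it is dilute and unlabelled, so its carbon–carbon cross-peaks should be negligible, and you have a blank. It also could not explain the glutamine and tyrosine shifts. Proteolysis could produce mobile peptides or aggregation-prone fragments, but azide limits microbial growth and the protein remains intact. A referencing error is unlikely with DSS, and it would move all peaks together, whereas β-strands move α- and β-carbon shifts in opposite directions.

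The sample may also change because it is in a rotor. Spinning can sediment droplets and heat them, while drying or contact with surfaces could encourage assembly. Agarose, temperature calibration and sealing reduce these effects without necessarily eliminating them. They would matter if you claimed that undisturbed droplets age at the same rate, or that the structure forms inside droplets. Likewise, the mobile signal could come from dissolved protein, remaining liquid droplets or flexible tails beside a rigid core. Your wording allows all of these, and it does not assert a cross-β amyloid architecture, which these shifts alone would not establish.

I would go ahead with that reading as written. Given concordant shifts in three residue types that are abundant in this domain, I am confident there is little risk in concluding that the aged samples contain rigid β-structure alongside mobile, disordered segments.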